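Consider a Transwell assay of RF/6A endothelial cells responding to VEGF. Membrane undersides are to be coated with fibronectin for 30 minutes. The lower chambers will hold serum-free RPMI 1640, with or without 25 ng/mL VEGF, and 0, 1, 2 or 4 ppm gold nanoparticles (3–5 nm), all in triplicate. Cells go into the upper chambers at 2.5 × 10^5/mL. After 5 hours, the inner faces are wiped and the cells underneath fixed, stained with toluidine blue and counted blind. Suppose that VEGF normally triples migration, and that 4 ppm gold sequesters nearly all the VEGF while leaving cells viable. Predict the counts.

The count depends on cells crossing the membrane, staying attached and being recognised after staining, so each material deserves a look. Fibronectin provides grip on the underside, but it could also bind gold, which might mask adhesion sites. To alter the prediction, this would have to disable a substantial share of the coating. The fibronectin is laid down before gold is added, offers many binding sites and faces only 4 μg/mL of particles, so a large effect is unlikely. The gold wells without VEGF would reveal it as a fall in basal counts.

Serum-free RPMI leaves the gold surface available to VEGF, while its salts may aggregate the particles. That could reduce binding capacity, but near-complete sequestration at 4 ppm is already given. Aggregates would tend to settle away from the membrane, and any that stuck would hardly resemble toluidine-blue-stained cells. The plastic may adsorb some VEGF, but the normal threefold response already includes that loss. Wiping and fixation act alike on all inserts.

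If the count without VEGF or gold is B, VEGF alone should give about 3B. With VEGF and 4 ppm gold, the count should return to about B or slightly above, a fall of roughly two-thirds, because basal motility persists. The 1 and 2 ppm wells should fall between these values in dose order, though not necessarily linearly. Without VEGF, counts should stay near B at every gold concentration.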